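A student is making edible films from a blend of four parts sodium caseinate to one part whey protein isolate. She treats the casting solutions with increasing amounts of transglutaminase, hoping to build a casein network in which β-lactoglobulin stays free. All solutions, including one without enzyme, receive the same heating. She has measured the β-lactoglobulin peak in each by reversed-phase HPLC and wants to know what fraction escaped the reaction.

A UV peak counts everything that absorbs at that retention time, whichever molecule it belongs to.

**Question 1. Could her peak grow while β-lactoglobulin is being used up?**

Yes. This can happen in transglutaminase-treated milk, probably because cross-linked products leave the column alongside whey proteins. Her blend is similarly rich in casein, so a small share of its products could outweigh a real loss. Whether they do so in this blend needs testing.

**Question 2. Would an unchanged peak show that the protein stayed free?**

No. Signal lost from the monomer may be replaced by signal from overlapping material. The enzyme's preference for casein is no assurance either, because it can also act on whey proteins.

**Question 3. How should she obtain the fraction?**

She needs a different basis of separation. She should apply equal amounts of each solution to non-reducing SDS-PAGE, include known quantities of β-lactoglobulin, and measure the monomer bands within the stain's linear range. The surviving fraction is the treated monomer amount divided by the enzyme-free amount. This does not establish that the survivors are natively folded.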